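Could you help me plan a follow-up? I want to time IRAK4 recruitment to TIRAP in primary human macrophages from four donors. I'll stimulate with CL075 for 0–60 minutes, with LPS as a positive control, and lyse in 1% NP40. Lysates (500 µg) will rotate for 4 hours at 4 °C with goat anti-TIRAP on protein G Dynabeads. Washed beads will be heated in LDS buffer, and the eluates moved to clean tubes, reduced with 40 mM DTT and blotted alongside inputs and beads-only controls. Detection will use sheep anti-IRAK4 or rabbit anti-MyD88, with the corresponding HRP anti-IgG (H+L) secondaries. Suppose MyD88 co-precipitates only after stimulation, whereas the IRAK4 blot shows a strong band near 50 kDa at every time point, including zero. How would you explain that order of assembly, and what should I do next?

Before I read an order of assembly into this, I ask what the IRAK4 blot actually detects. The light comes from HRP wherever the anti-sheep secondary binds, and sheep and goat IgG are so similar that this secondary will recognise goat IgG strongly. Heating in LDS releases the goat anti-TIRAP from protein G, and DTT then splits it into light chains and heavy chains of about 50 kDa, almost exactly where IRAK4 runs. Removing the beads before reduction doesn't help, because the antibody is already in the eluate.

Could that be enough to matter? A typical IP contains micrograms of antibody, whereas I would expect roughly nanograms or less of co-precipitated IRAK4. If no IRAK4 were bound at all, I would still see a strong, constant band at every time point, including zero. The beads-only lanes would be reassuringly blank because they lack antibody, and the inputs would show real IRAK4. MyD88 is more credible, since it runs near 33 kDa, uses an anti-rabbit secondary and changes with stimulation.

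A preformed TIRAP–IRAK4 complex is conceivable, but IRAK4 normally joins through the MyD88 death domain, so I would expect it to arrive with or after MyD88.

I therefore read the band as most likely goat heavy chain, which hides any real recruitment and says nothing about order. I would next run antibody-coated beads without lysate and a nonspecific goat IgG IP, and probe a duplicate blot with anti-sheep secondary alone. A 50 kDa band in these would confirm the interference. Then I would repeat the time course using rabbit anti-IRAK4 with a secondary cross-adsorbed against goat IgG, or a directly HRP-conjugated primary, ideally also crosslinking the capture antibody to the beads. Once the no-lysate lane is clean, I would compare IRAK4 and MyD88 kinetics, normalised to recovered TIRAP.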